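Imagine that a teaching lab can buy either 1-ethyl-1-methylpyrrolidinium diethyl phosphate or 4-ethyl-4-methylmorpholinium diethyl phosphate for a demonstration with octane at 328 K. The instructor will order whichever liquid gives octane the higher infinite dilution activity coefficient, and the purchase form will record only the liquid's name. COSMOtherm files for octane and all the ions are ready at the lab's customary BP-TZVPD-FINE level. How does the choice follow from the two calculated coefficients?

Write each prediction as the true coefficient multiplied by an error factor, so that P₁ = f₁γ₁ and P₂ = f₂γ₂. Subtracting logarithms gives

ln(P₁/P₂) = ln(γ₁/γ₂) + ln(f₁/f₂).

For an alkane such as octane, FINE makes f roughly ten in both liquids. That matters whenever P is used as an absolute value, as in a solubility estimate. For such work the cheapest level, BP-SVP-AM1, comes closer, although it runs low. Results vary between labs, so anyone needing magnitudes should check the levels against measured coefficients.

This purchase, however, depends only on the sign of ln(P₁/P₂). Whatever error the two predictions share cancels from that expression, regardless of its origin. The sign could be wrong only if the leftover term opposed and outweighed the real difference, and in practice FINE, like the other two levels, does well at identifying which of these liquids gives the higher coefficient. Switching levels would gain the instructor nothing.

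Run the existing FINE files at 328 K with the same mole-fraction convention for both liquids, and order the one with the larger result.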